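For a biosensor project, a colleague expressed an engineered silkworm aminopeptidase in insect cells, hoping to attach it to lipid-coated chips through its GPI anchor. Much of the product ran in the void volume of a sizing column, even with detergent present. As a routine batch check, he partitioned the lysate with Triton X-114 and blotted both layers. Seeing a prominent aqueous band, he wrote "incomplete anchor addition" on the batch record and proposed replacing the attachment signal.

That entry may blame anchor addition for what is really a folding problem. The void peak points to aggregates, which can stay aqueous despite carrying anchors, probably because the lipids are covered. A new signal would then fix nothing.

He should retest unfractionated lysate in 2% Triton X-114, first holding 120 µL with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature. Next he should dilute with 150 µL of 2% and 1,000 µL of 0.1% detergent in PBS, warm to 37°C, and centrifuge warm. Discarding the entire aqueous layer is essential, since the anchor-cleaving enzyme PIPLC may do nothing in the roughly 0.5 M guanidine still present. The detergent layer, diluted twelvefold in the 0.1% buffer and chilled clear, is ready for 2.5 hours at room temperature with or without 8 U PIPLC.

After another partition, a detergent band weakened by the enzyme demonstrates anchoring. These conditions are not established for insect cells, so he needs a known cleavable protein as a control and should not report a percentage anchored.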